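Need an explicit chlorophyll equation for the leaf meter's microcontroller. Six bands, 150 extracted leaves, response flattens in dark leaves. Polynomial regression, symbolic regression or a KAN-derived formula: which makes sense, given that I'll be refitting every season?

I'd use polynomial regression on log-transformed band ratios. With 150 leaves and seasonal refits, you want a fixed equation whose coefficients you update by least squares. Symbolic regression and KANs can return a different formula each run, which means validating new firmware each season.

Assuming the meter reads transmission, subtract the dark signal, divide by the empty clip reading and convert to absorbance. Then subtract a near-infrared band's absorbance from the others to reduce scattering and thickness effects. Start with a quadratic in the best difference, adding bands only if cross-validation improves. Three to six coefficients should do, whereas a full six-band quadratic has 28 and invites overfitting.

The flattening is most likely red light being almost completely absorbed, so favour red edge (about 710 to 730 nm) or green (about 550 nm) if you have them. If counts in dark leaves approach the dark reading, increase integration time and check for light leaks. No equation can recover chlorophyll once every band has stopped responding.

Cross-validate with whole plants or sampling dates held out, and inspect the darkest quarter separately. If scatter grows with concentration, use weighted least squares. If those leaves remain biased, try an exponential, then symbolic regression with a small operator set. Use that search once to find a form, then freeze it. A KAN is only worth considering with much more data and interactions the simpler fits miss.

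Each season, extract 25 to 30 leaves spanning the range, with extra dark ones, keeping the same protocol and expressing chlorophyll per unit area. Test the existing equation first. Correct slope and offset if it has drifted, and refit fully if the curvature has changed.

Store the coefficients in EEPROM or flash, flag readings outside the calibrated range, and check that the quadratic doesn't turn over within it. Keep a stable green filter with the meter too, so you can tell instrument drift from changes in the leaves.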